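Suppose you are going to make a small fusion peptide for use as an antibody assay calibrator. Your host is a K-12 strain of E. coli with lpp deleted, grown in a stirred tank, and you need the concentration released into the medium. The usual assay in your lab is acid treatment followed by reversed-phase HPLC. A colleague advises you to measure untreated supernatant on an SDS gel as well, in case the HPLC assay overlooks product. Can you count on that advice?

Yes, follow it. A gel of untreated supernatant avoids losses from acid preparation, and with purified standards it gives you a titer estimate. In BL21(DE3) reactor cultures with strong Lpp knockdown, it shows clear CASPON-SST bands where the acid and HPLC assay often misses nearly everything. Whether HPLC fails for your host and peptide is not established, and a spiked standard cannot tell you, because it was never released by the cells.

So take early, middle and late samples, pellet the cells, and keep some supernatant unacidified and unfiltered. Heat it in SDS sample buffer and run several dilutions on a 10–20% Tricine gel beside a purified peptide series. Add a same-age uninduced culture's supernatant, and confirm your band's identity if a strong host band runs with it. Stain with Coomassie and read the intact band within the standards' linear range. Micrograms divided by microliters of original supernatant loaded gives g/L.

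Then assay the same samples by HPLC. If the two agree, use HPLC for this process. If HPLC reads low, report the gel estimate while you revise the assay.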